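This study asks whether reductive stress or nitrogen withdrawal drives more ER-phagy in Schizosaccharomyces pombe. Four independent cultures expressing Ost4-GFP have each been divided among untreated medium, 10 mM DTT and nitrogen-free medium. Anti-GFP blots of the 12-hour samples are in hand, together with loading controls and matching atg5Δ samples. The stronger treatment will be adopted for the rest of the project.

Treatments will be ranked by ER capture and delivery. Releasing free GFP requires vacuolar proteolysis, which DTT can inhibit, so blots could place DTT second even if it moves more ER. Neither loading controls nor atg5Δ would expose that error.

**Capture.** We will repeat the 12-hour treatments in fsc1Δ, where autophagosomes accumulate because fusion with vacuoles is defective. Cells will be fixed with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy. The primary outcome is double rings (autophagosomes enclosing a membrane ring) per cell, from more than 50 consistently selected cells per condition.

**Specificity.** ER origin is inferred from appearance, so we will also examine fsc1Δ yep1Δ. Because this deletion's selectivity is disputed, losing double rings will support specificity only if ordinary autophagosomes persist.

**Delivery.** In fusion-competent cells marked with Cpy1-mCherry, we will calculate background-corrected vacuolar GFP / whole-cell GFP, minus the untreated value. This estimate is unvalidated and pH-sensitive.

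**Interpretation.** Cleavage will be reported separately, without a correction factor. Greater capture or delivery with lower cleavage under DTT will suggest, but not prove, impaired degradation.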